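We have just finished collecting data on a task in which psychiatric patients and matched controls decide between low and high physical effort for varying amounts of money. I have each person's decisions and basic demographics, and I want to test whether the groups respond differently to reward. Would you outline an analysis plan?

Begin with individual choice plots, and identify anyone who selected high effort throughout. This habit can be around three times likelier in patients, making them seem more willing when pay is poor and obscuring the others' reluctance when pay is good. A mixed model alone may not handle it.

Next, report its frequency per group. Published findings conflict, so measure this yourself.

Finally, fit your group-by-reward model with these people retained and again with them removed, declaring beforehand which is primary. Publish both sets of contrasts at every reward, because removal depends on the outcome itself.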